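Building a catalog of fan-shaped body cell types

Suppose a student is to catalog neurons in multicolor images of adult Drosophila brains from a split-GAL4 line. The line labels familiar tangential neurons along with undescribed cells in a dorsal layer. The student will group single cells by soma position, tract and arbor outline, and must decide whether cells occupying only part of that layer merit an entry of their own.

Enter a partial cell as putative until a source outside the line reproduces its shape, and list the line and number of examples. Frequent, well-stained examples are insufficient because they share any distortion the line causes. Incomplete layer coverage is seen in at least one split-GAL4 line, reportedly extending to types that are whole in other lines. A catalog built on such images risks acquiring false types.

Begin with the familiar neurons known to span their layers. Using existing images where possible, measure each arbor as a fraction of layer width in this line and an unrelated one, with the same reporter and several brains per line. If they are short here, the new cells may be underestimated. If they are complete, a line-wide fault is improbable.

In both cases, seek the new cell in a second driver, preferably retaining the reporter and replacing both hemidrivers. Electron microscopy is the fallback, though one specimen reveals little variation.

The student should allow for both partial and full coverage in any model, and grant a permanent entry for the partial form only after confirmation.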